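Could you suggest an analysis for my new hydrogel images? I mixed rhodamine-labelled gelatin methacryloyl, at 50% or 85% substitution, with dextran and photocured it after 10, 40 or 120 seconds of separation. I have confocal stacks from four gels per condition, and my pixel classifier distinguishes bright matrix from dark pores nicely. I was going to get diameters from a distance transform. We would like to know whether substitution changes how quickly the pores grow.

First find any bright droplets trapped inside pores, especially at 120 seconds, and count them as pore space. Your classifier rightly calls them matrix, but the transform treats them as walls, potentially halving diameters in just one formulation and mimicking slower growth.

Identify completely surrounded islands using 3D connected components, since single slices make real struts look detached. Fill them in duplicate masks, then compare growth curves before and after. A gap that closes came from droplets. Filling is not well validated, so check it against manual wall-to-wall widths, and report those wherever droplets merge with walls.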